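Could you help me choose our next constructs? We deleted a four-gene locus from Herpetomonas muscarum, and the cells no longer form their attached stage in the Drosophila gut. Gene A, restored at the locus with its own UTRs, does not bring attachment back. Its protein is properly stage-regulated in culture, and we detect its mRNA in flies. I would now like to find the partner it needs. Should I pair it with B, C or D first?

Hold off on the pairs, because you have not yet shown that A needs a partner. Trypanosomatid expression is controlled largely after transcription, and your line may contain A's message in flies without detectable protein.

First restore the locus as one unaltered piece, since genes reassembled from separate constructs may not rescue. Feed that line, wild type, the deletion and your A line to parallel groups of flies. Dissect the attachment region when A normally appears, and also before the lines differ if A is already on by then.

Stain for A by immunofluorescence, with cultured A cells imaged identically. Use deletion cells from flies to define background. Sort cells by shape, then compare localisation, intensity and percentage positive within each stage.

Start the partner search if the full locus restores attachment and your A line stains like it. If A is missing from a stage that has it in controls, try a different A construct first. If your cells never reach that stage, the absence could explain the arrest or merely reflect it, and the need for a partner remains unproven.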